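See "never in plants" on a category in a gene function database, and you might cheerfully delete everything below it. You would lose real plant biology, because some broad categories were defined with animals in mind while their subdivisions were used for plant genes.

Or take proton currents in very small immune cells. Electrical leak shifts the voltage at which those feeble currents seem to reverse, so an acceptance standard made for robust cells would probably throw out many real recordings. Both rules mistake being typical for being real. Now try a scheduling problem.

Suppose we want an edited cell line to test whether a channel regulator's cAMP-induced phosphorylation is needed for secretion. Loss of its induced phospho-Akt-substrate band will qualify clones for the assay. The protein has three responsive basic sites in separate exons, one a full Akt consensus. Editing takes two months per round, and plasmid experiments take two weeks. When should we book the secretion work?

You may want to say two months, for one edit. But then the consensus has become our acceptance standard, and two sites have gone the way of the plant genes. The schedule will probably be too short, and we could discard correctly edited clones because they still show a band.

The antibody can detect PKA-type sites that lack the −5 arginine, so expect that band to require combined mutations. Spend the first two weeks testing single, double and triple mutants on plasmids, beside wild type, with and without stimulus. Normalise to recovered protein, and find a combination that loses induction while keeping basal function. Allow for up to three editing rounds, and book the secretion work once you know how many you need.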